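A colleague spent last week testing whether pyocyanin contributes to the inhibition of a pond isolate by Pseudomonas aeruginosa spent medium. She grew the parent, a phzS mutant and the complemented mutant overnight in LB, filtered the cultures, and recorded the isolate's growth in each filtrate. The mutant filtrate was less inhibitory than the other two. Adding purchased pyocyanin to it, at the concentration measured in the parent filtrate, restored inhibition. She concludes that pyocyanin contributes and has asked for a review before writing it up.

Her design suits her question, and her reading is sound.

A phzS mutant causes trouble when it is treated as a source of 5MPCA, the intermediate that PhzS converts to pyocyanin. Its overnight supernatant may hold little of that compound. Work on 5MPCA is better served by E. coli carrying phzA-G, phzM and a late-frameshifted phzS, grown under selection at 30 °C, with the filtrate made more active by 5 mM dithiothreitol. Laboratories do not all see the same behavior, so anyone needing the intermediate should check for it by LC-MS.

Here the compound of interest is pyocyanin. The mutant only has to lack it, and the add-back tests its contribution directly. Nothing in her argument requires 5MPCA to accumulate, so she needs neither a different producer nor a reductant. She should finish in the ordinary way.

1. She should grow independent cultures of the three strains under identical conditions and record their final densities.
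2. She should centrifuge and filter them alike, then plate a little of each filtrate to confirm that no cells remain.
3. She should measure pyocyanin in every batch against a standard curve, confirming its absence from the mutant.
4. She should supplement half of the mutant filtrate to the parental concentration and give the other half solvent alone.
5. She should inoculate matched twofold dilutions equally, with consistent aeration, untreated wells and cell-free blanks that correct for pigment absorbance.
6. She should compare one growth measure chosen in advance, such as area under the curve, treating independent cultures as the replicates.

If the pattern holds, she can report that pyocyanin contributes to inhibition under these conditions. Any inhibition remaining in the mutant filtrate should stay unassigned, because spent medium is low in nutrients and contains many other products.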